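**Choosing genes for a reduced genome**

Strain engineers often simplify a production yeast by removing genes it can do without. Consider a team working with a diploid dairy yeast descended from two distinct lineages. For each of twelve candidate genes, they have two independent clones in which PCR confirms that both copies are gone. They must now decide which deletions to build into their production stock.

A living knockout does not prove that its parent can spare the gene. Both clones may have lost heterozygosity across a chromosome, possibly because only such cells survived, and PCR would not show it. Before choosing, sequence the parent, every knockout and control edits. At the parent's heterozygous sites, plot alternate reads divided by total reads along every chromosome, looking for runs at 0 or 1. Runs found only in knockouts suggest selection. Advance genes whose knockouts are otherwise unchanged. Where all carry large tracts, first test survival by switching off a covering copy in verified heterozygous cells.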